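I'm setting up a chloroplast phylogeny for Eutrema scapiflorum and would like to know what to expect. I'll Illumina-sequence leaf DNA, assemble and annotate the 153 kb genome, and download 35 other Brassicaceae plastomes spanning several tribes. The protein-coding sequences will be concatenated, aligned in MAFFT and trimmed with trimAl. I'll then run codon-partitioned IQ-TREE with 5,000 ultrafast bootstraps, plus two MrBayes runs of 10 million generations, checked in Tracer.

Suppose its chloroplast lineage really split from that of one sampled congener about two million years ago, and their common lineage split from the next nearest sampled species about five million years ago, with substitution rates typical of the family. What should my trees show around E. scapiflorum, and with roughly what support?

I first ask what the support values respond to, which is substitutions shared by E. scapiflorum and its congener but absent from the others. Those accumulated during the three million years between the two splits. With roughly 65 to 80 kb of coding sequence and a rough rate of one to two substitutions per billion sites per year, I expect about 200 to 500 changes on that branch. A handful of uncontradicted changes would already give good support.

Could anything hide or imitate that signal? At well under a few percent divergence, repeated substitutions are rare, so long-branch attraction is implausible locally. Annotation errors or plastid-like nuclear reads could introduce false sites, but true plastid reads greatly outnumber nuclear copies in leaf DNA, and errors would have to rival hundreds of consistent sites. If the pair were not sisters, I would see another grouping or a nearly zero-length branch.

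I also consider chloroplast capture and incomplete lineage sorting. Either can make a plastid tree differ from the species tree, but the supposed dates describe the chloroplast lineages themselves, so neither changes this prediction.

I therefore expect both methods to place E. scapiflorum as sister to that congener, with ultrafast bootstrap support at or near 100% and a posterior probability of 1.00. Each tip should be roughly 0.002 to 0.004 substitutions per site long, on a shared stem about one and a half times that length, with the next nearest species falling just outside the pair.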